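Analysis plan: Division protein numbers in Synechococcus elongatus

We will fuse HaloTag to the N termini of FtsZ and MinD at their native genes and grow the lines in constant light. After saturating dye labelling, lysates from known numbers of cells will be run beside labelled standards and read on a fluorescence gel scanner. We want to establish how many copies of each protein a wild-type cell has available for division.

The scanner reports copies in engineered cells, so our main task is to measure how those relate to wild type. In this organism under constant light, a scarless C-terminal mNeonGreen-3xFLAG tag cuts the abundance of some proteins by about half. That gives us reason to check, but supplies no conversion factor for a different tag at the opposite end. We will assume neither a halving nor an unchanged level.

1. We will verify that all chromosome copies carry the fusion and that the selection cassette has been removed. Remaining untagged genes would produce protein that the dye misses.

2. We will grow independent replicate cultures of each line and its wild-type parent with the same medium, light and temperature, and harvest at the same density. Each tagged culture will supply both the scanner count, T, and a blot sample.

3. We will blot dilution series using antibodies against native FtsZ or MinD, and quantify only within the linear range. An antibody to HaloTag cannot serve, as it would not detect the wild-type protein.

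4. Signals will be normalized to total protein. We will avoid binding partners as references because they can change with the target, as Prk and Gap2 do when either carries mNeonGreen-3xFLAG.

5. If a suitable antibody is unavailable, we will substitute mass spectrometry of peptides found in both forms, excluding the altered N-terminal peptide.

6. For each protein, we will calculate R as normalized tagged abundance divided by normalized wild-type abundance, with an interval based on the replicate cultures. A general correlation with proteomics will not replace this step, since a common loss would preserve it.

Until R is available, counts will be described as applying to the tagged lines only. If R is close to one, we will report T as the native number. If it clearly departs from one in either direction, we will report T/R with the errors of both measurements propagated.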